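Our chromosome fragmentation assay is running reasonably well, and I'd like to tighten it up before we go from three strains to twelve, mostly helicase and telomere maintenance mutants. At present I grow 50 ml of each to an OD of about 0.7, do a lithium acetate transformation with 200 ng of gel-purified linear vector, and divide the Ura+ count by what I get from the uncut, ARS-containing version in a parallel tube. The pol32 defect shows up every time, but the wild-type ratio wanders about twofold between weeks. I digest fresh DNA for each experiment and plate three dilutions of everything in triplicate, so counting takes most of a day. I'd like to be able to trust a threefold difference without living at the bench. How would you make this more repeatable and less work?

I'd make one large batch of DNA and move the normalisation into the same tube. Fresh digests and separate transformations are your likeliest sources of drift. Digest and gel-purify enough for the whole series, check for complete cutting, quantify by fluorometry and freeze single-use aliquots.

Co-transform your 200 ng of linear vector with about 10 to 20 ng of a CEN plasmid carrying another marker, such as pRS415 if your strains are leu2, and plate on SC-Ura and SC-Leu. Shared backbone can recombine, so first compare this with parallel pRS316 tubes in wild type and pol32. If the relative defects disagree, keep parallel tubes, but use one cell suspension and master mix.

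Either way, use a control without a telomere seed. Circles like yours can fail in pif1-m2, probably because of the seed, and low control counts can hide a defect. Other mutants may be fine, but pilot yours against pRS316 before keeping it. Changing controls shifts the ratios, so remeasure wild type and don't pool old values.

Keep harvest OD, cell number and heat shock time fixed, and use one batch of carrier and tightly capped PEG. Cultures of 10 ml should do for one tube each.

Drop the triplicate plating. Use a pilot to choose one dilution giving 100 to 300 colonies, plate it in duplicate, and count from photographs. For weak mutants, plate everything. A hundred colonies carries only about 10% counting error, so your effort is better spent on three or four independent days.

Run six strains at a time, plus wild type and pol32, express each relative to that day's wild type, and analyse log ratios. That should resolve threefold differences. Keep passage numbers matched for the telomere mutants, especially any that senesce.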